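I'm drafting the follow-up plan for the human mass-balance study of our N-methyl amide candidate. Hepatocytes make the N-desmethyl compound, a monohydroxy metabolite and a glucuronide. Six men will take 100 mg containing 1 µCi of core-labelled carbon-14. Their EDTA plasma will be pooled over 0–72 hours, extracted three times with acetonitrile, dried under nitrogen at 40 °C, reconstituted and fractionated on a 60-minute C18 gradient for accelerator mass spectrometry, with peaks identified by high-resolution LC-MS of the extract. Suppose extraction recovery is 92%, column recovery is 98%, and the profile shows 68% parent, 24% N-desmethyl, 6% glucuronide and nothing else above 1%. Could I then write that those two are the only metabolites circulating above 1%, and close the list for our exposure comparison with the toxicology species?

The core label survives demethylation, so loss of labelled methyl carbon is no concern, and 98% column recovery leaves little room for retained material. The unextracted 8% could conceal something above 1%, which limits any claim to extractable radioactivity, although it is ordinary recovery and does not itself suggest a major metabolite. Pooling can dilute a brief peak, but a time-weighted pool is appropriate for comparing exposure. An acyl glucuronide could revert to its aglycone, but nothing stated indicates that type of conjugate.

The more specific concern is what happens during preparation. An N-methyl amide is demethylated through its N-hydroxymethyl derivative. Unlike the corresponding intermediates from amines, these can be stable enough to circulate, yet they can lose formaldehyde with warmth or a shift in pH, giving the N-desmethyl compound. Drying at 40 °C supplies warmth, concentrates residual salts, drives off carbon dioxide so that pH can rise, and carries away formaldehyde. Hepatocytes make a monohydroxy metabolite whose site is unassigned and which is missing from the plasma profile. It could simply be cleared quickly, but it could also be this intermediate.

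If so, part of the 24% N-desmethyl peak could have circulated as a different compound. Both recoveries would remain excellent because the label stays on the core, and LC-MS of the same extract would correctly identify the breakdown product. None of the proposed figures could expose the conversion, and the peak is large enough to conceal a metabolite above the usual 10% threshold for safety assessment.

The statement should therefore not be written, nor the list closed, on these data alone. That judgment is firm, although a circulating hydroxymethyl metabolite remains only a risk. Plan to analyse promptly chilled plasma by cold precipitation and immediate LC-MS without drying, alongside the routine preparation, using the hepatocyte monohydroxy product as a reference for retention and survival. If it appears in plasma and gives way to N-desmethyl on drying, quantify it by the gentle method in humans and the toxicology species before closing the list.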